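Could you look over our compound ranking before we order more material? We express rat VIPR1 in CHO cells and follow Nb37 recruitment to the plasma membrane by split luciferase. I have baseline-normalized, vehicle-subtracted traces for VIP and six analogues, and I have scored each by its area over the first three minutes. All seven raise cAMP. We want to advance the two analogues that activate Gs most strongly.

Repeat the ranking with Gq/11 blocked before you order. VIPR1 can activate both Gs and Gq/11, and Nb37 recruitment reflects both. The Gq/11 contribution at the surface is early and brief, so your three-minute score could reward the wrong activity. Neither vehicle subtraction nor a cAMP rise excludes that.

Give half the cells 1 µM YM-254890, a Gq/11 inhibitor, and half matched 0.1% DMSO for 30 minutes at 37°C. Leave the inhibitor in during a 5-minute baseline and a 30-minute read with peptide or vehicle. Divide each well by its mean baseline, then subtract the vehicle average from the same pretreatment.

Rank the analogues on the response that survives YM-254890, inspecting whole curves before choosing a window. DMSO minus inhibitor estimates each peptide's Gq/11 contribution, although crosstalk may distort that difference.

This behavior is known from overexpressed receptors in HEK293 cells, so let your paired traces show its size in CHO cells. Confirm blockade with a p63RhoGEF recruitment sensor. If the pairs overlap for every peptide, you can drop the inhibitor.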